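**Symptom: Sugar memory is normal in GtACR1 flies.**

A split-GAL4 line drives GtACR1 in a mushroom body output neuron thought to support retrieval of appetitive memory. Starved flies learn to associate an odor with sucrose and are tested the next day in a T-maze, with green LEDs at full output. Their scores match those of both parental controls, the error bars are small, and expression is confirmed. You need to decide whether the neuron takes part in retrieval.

Repeat the test at several lower light doses, each with matched controls, before ruling the neuron out. A silencing phenotype can be present in dim light and absent at full output. Possible reasons include opsin and membrane properties, circuit feedback, and the fly's own response to light. Adding flies at the original setting only sharpens your estimate for that setting.

1. Choose at least three widely separated doses, making sure that one is dim. This is the step that matters most. Start with 1, 5, 20 and 100 percent, and extend the range if an effect turns up at only one end.
2. Measure irradiance inside the maze arms, since percentages do not carry over between chambers with different diffusers. Log pulse frequency, duty cycle and duration, and change only one parameter at a time. Mean irradiance is peak irradiance multiplied by duty cycle.
3. Include both parental controls at every dose, because light alone can alter choices. Illuminate only during retrieval.
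4. Calculate the experimental mean minus the control mean at each dose, with a confidence interval, and correct for multiple comparisons. Test the genotype-by-dose interaction. One significant dose beside a nonsignificant one does not show that they differ.
5. Examine walking at each setting. Choice scores are invalid if the flies cannot move properly.
6. Repeat any effective dose with new flies. If possible, record from the neuron at an effective and an ineffective dose. Run a new series for each driver or opsin.

Report all the doses. A replicated deficit confined to dim light supports a role under those conditions. Reserve "not required" for negligible effects throughout the series together with verified inhibition.

Do not simply adopt dim light as your new default, since bright light works for some neurons. Evidence for lost effects covers very few cell types, and their cause and frequency remain unsettled.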